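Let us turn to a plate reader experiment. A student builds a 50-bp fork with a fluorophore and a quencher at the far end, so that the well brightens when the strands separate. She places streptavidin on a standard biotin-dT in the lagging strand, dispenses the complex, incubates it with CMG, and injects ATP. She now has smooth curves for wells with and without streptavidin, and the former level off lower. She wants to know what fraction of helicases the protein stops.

The streptavidin went onto that little fork before the helicase did. A fork stays dark if its helicase stalls, but it also stays dark if no helicase ever loaded. An obstacle installed first can take away about half the signal by the second route alone, and reading fluorescence continuously does nothing to separate the two. We think the protein crowds the loading site, although that is an inference from the effect of addition order.

So how should she fill her plate? First, she needs an obstacle that stays put. Streptavidin is stable on a biotinylated single strand but comes off standard biotin-dT in a duplex, and her detector would never show it leaving. She should choose traptavidin or a PEG4 spacer, expose the bound duplex to free biotin without enzyme for the duration and temperature of a full recording, and inspect it on a gel.

Second, and this is the decisive change, she loads CMG onto empty forks. She uses 50 nM enzyme, 5 nM DNA and 0.1 mM ATPγS for two hours at 37°C.

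Third, she adds the blocking protein in excess. Five to ten minutes is a reasonable guess, which a gel shift must confirm.

Fourth, she brings the plate to 30°C and injects ATP to 2.5 mM, together with excess biotin and a single-stranded competitor. The biotin prevents reattachment, and the competitor restricts her to one round of unwinding.

Fifth, she compares three sets of wells, with the obstacle added early, added late or omitted. If only early addition lowers the plateau, her missing signal was a loading defect. Some fork designs escape this problem, which is why she tests both orders. A leading-strand obstacle provides her control for real blockage.

Finally, suppose that late addition still produces a lag. She then measures duplex melting with and without the protein, because stabilized base pairs can delay CMG without any physical collision.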